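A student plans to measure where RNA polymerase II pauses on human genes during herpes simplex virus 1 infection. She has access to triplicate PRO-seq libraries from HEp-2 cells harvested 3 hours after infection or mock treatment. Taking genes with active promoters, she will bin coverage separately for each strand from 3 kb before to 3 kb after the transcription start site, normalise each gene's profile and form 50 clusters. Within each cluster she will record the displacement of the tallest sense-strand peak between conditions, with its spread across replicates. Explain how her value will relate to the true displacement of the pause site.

A wrong displacement with tight replicate agreement would require a systematic error that moves the tallest peak in every infected library.

One candidate is failed termination, since HSV-1 causes polymerases to run from upstream genes into their neighbours. To move the maximum, however, this signal would have to outgrow a narrow pause peak that usually stands many times above gene-body coverage. Read-in is broad, affects a subset of genes and is still limited at 3 hours. It raises the baseline and lowers the normalised peak without relocating it. Weak promoters that are exceptions should show elevated sense signal across the upstream 3 kb and tend to cluster together.

The other candidate is reducing each profile to its maximum. If only a minority of polymerases pause further downstream, the maximum stays put, and if two peaks are nearly equal, a small change makes it jump between them. This matters for broad or double-peaked clusters, but dividing genes into 50 groups limits the mixing of unlike patterns, and near ties should appear in the profiles and the replicate spread. Scaling each gene cannot itself move that gene's peak.

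Because PRO-seq locates engaged polymerases directly, her value should approximate the true displacement of the dominant pause site in each cluster, in both direction and size, to about one bin width. Smaller shifts may be missed. Where a profile broadens or gains a second peak, she should report that shape too, since the value is not the average movement of all paused polymerases.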